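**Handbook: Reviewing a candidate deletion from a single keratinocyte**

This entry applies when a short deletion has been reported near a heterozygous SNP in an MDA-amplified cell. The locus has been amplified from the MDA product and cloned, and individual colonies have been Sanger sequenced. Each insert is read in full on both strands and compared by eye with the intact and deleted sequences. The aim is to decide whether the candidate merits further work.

1. Require complete agreement between deletion and SNP allele, as usual. Excusing one reference-looking read is warranted when short-read mismapping or mis-clipping can hide a junction. These inserts are read whole without a mapper, so an intact trace represents an intact molecule.
2. Group clones by allele. Advance the candidate if one group is entirely deleted and the other entirely intact, as a true heterozygous deletion predicts.
3. Record a mixed group as unconfirmed, even with only one exception, because the mixture exists in the DNA and may reflect an amplification chimera.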